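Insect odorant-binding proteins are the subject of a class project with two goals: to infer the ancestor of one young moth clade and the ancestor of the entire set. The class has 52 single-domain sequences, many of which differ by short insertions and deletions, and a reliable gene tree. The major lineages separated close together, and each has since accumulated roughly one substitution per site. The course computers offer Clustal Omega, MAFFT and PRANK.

**Will one Clustal Omega alignment, guided by the gene tree, serve both goals?**

It may serve only the moth clade. In families like this, the correct guide tree helps Clustal Omega and PAGAN at shallower nodes yet can damage the root. For a root, either program should generate its own guide.

**How should the class obtain the oldest ancestor?**

Run `mafft --localpair --maxiterate 1000`. This is L-INS-i, which generally beats phylogeny-aware aligners at that depth. Also run PRANK with the gene tree, which helps it throughout. Leave both alignments untrimmed, and infer marginal ancestors on the gene tree, treating indels by likelihood. Mark every disagreement as uncertain.

**What would an unusually long ancestor suggest?**

It would suggest underalignment, in which related residues occupy different columns and are probably counted as additional ancestral positions. Reconstruction copes better with the opposite error, overalignment. Support for this advice comes only from simulation, so the class can test it by evolving artificial sequences on its tree and scoring the two target nodes separately.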